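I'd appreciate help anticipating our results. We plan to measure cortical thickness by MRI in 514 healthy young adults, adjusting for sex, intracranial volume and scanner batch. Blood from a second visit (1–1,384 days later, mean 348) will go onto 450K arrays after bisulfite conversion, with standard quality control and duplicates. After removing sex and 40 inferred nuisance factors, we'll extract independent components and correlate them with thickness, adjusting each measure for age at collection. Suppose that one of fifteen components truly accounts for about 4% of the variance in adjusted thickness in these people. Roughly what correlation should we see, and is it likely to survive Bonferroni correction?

An independent component pools methylation across many sites, averaging out much of the probe noise. Once nuisance variation such as cell mixture is removed, broad patterns in healthy adults generally change slowly. The delay after scanning would matter if it substantially reshuffled people's scores, but it averages only about a year, and adjusting each measure for age at collection handles the shared ageing trend. Individual drift would weaken an association slightly, and your 4% already includes that loss if it describes the blood as sampled.

You should therefore see a correlation of about 0.20 in magnitude, the square root of 0.04. With 514 people, sampling variation gives a rough 95% range of 0.12 to 0.28.

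Bonferroni correction for fifteen tests requires p below 0.0033, corresponding to a correlation of about 0.13. An observed 0.20 gives t of about 4.6 and p of roughly 0.000005, or 0.00007 after correction. Your power is roughly 95%, so the association is very likely to survive.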